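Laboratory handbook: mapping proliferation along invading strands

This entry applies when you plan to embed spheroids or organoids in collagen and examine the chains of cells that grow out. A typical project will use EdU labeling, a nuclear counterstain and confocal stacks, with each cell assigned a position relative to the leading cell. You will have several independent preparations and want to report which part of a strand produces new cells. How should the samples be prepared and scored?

Pair EdU with a mitotic marker. In MDA-MB-231 strands in collagen, synthesis concentrates at the rear, but cells drift forward during G2 and leaders divide most often. EdU alone then points to the wrong end. Results are not uniform across labs, so make the comparison below for your own cultures.

1. Allow 2–3 days of invasion in 4.5 mg/mL collagen I, so that strands are long enough to rank.
2. Pulse with 10 µM EdU for 2 hours at 37 °C to label S phase. Fix immediately in 3.7% formaldehyde, since a delay gives labeled cells time to move.
3. Permeabilize with 1% Triton X-100 to admit the reagents. Detect EdU, then stain for phospho-histone H3, which identifies cells in mitosis.
4. Score up to eight cells from each tip, pooling ranks 5–8. Sample many strands in each independent preparation, because mitoses are rare and a few events can distort a profile.
5. Divide each marker's positive count by the cells scored at that rank, giving S for EdU and M for phospho-histone H3. Plot both, along with M/S. This is the most important step, because it shows whether synthesis and division share a distribution.
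6. If the raw profiles look flat, also stain for Ki-67 and cyclin B1, since noncycling leaders can mask a shift. Count cells with cytoplasmic cyclin B1 but no phospho-histone H3 as G2, and calculate G2/S and M/Ki-67 by rank.
7. If you use two-color FUCCI, count divisions directly, because pooling S with G2 may hide opposing gradients.
8. Track live cells before attributing a mismatch to drift, as ratios cannot prove movement.
9. Report according to the comparison. With EdU alone, describe only DNA synthesis. If the profiles match, use EdU as a proxy for division. If M/S rises tipward, locate divisions with phospho-histone H3.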